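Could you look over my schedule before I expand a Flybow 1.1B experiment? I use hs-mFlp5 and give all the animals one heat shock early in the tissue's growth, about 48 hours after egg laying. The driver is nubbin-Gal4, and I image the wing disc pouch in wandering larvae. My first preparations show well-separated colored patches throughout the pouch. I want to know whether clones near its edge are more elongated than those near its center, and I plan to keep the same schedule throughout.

Your clones grow in the wing pouch, an epithelium whose dividing cells stay in the sheet and whose daughters both go on proliferating. That makes your single shock appropriate.

Separate early and late cohorts are needed when surveying embryonic nerve cord lineages. Those neuroblasts delaminate at different times and seem to recombine only afterward, often after dividing once, so an early pulse misses late lineages and first-born neurons. Your pouch has no such waves of delaminating founders, and you already obtain patches across the region you want to measure.

Keep the 48-hour shock, and hold its duration, the rearing temperature and the dissection stage constant so that clones have comparable time to grow. Mount the discs with spacers to avoid squashing them. Outline each isolated patch of switched color, fit an ellipse, and divide the long axis by the short axis. Record the patch's area and its distance from the pouch center as well. Then compare central and peripheral clones within each disc, using discs from different larvae as your replicates.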